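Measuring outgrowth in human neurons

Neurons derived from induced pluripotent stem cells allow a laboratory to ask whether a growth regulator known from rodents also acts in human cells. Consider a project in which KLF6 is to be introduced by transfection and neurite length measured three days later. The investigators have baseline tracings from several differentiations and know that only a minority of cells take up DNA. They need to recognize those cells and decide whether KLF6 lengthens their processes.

Keep the fluorescent marker on its own plasmid and leave KLF6 unmodified. A single KLF6-2A-mCherry cassette seems tidier, but in rat cortical neurons it can remove most of the growth response. The related VP16-KLF7 works in that arrangement, so success with a family member offers no assurance. In human cells, a weak response from such a cassette could be mistaken for a species difference.

1. Clone wildtype KLF6 with its stop codon into a CMV vector, and prepare a matching EBFP control.
2. Mix each with EGFP plasmid at four parts to one, holding total DNA constant.
3. Verify by immunostaining that green neurons have raised KLF6, and adjust the mixture if overlap is poor.
4. Trace βIII-tubulin in at least 200 green neurons per condition, and compare means from at least three independent differentiations.

Evidence for the penalty is limited, and its size in human neurons is uncertain. Anyone who needs a linked marker should run both versions and calculate (linked − control)/(untagged − control) from mean lengths. Accept the linked version only if untagged KLF6 has a clear effect and this fraction is near one.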